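It is easy to assume that an engineered protein works if it is abundant, correctly located and properly paired. Yet mice with two residues replaced to block a protein's cleavage can meet all three criteria and resemble knockouts, possibly because the change damages the protein.

Expression checks on zinc-finger proteins are similarly generous. Samples with good fluorescence and the expected blot band frequently fail to reveal any preferred DNA sequence, for reasons still unexplained. In each case, detecting a protein leaves its performance open.

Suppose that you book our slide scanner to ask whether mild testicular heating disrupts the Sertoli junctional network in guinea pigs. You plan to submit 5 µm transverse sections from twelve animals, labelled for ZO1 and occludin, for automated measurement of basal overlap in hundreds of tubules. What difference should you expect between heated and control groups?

This design also lets detection speak for integrity, which tends to hide failures. Overlap is your expression check, while continuity goes untested, so you might find no difference and wrongly call the heating harmless.

Unlike those protein failures, this blind spot comes from the cutting plane. Mouse sections can retain basal ZO1 and occludin colocalization despite a fragmented network, because they show only its cut edge. That evidence is narrow, but the geometry makes us suspect guinea pig sections too.

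Please book the confocal and bring whole tubules stained for ZO1. We will first check for connected outlines in unheated controls, then compare surface stacks, projected without the far wall.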